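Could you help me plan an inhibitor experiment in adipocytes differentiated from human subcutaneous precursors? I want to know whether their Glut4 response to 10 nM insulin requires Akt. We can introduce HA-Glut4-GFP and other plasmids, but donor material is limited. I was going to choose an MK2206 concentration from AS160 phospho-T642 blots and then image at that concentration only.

Increasing inhibitor until the band vanishes is customary, but it assumes that phosphorylation and transport disappear together. In cultured mouse adipocytes at 1 nM insulin, translocation can be lost while phospho-T642 lingers, although laboratories' results are mixed. For human cells at 10 nM, that is a risk worth one paired titration.

1. Starve reporter-expressing cells for 2 hours. As a starting range, apply vehicle or 0.01, 0.03, 0.1, 0.3, 1 and 3 µM MK2206 for an hour, followed by 30 minutes with or without your insulin.
2. Fix, label HA on unpermeabilized cells, and score background-corrected HA/GFP in 50 or more per condition.
3. Blot sister cultures for phospho-T642 over total AS160, and compare the basal-subtracted responses. A band that outlasts transport would lead you to overdose, and one that fades first would lead you to underdose.
4. Take the lowest dose giving basal translocation, and test inhibitor-resistant Akt2-W80A there. Don't presume resistance above 1 µM. If rescue fails, verify expression and reduce the drug.

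Conclude that the response requires Akt if the mutant restores it under inhibitor and leaves it unchanged without inhibitor.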